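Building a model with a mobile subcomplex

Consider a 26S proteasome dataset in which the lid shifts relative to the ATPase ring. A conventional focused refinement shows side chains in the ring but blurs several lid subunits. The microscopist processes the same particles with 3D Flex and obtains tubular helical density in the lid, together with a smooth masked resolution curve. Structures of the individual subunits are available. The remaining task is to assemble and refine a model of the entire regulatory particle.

Inspect the unmasked Fourier shell correlation (FSC) of both reconstructions before building anything. FSC measures reliable signal only when the noise in the two halves is independent, and a shared deformation model can weaken that independence. When the resulting correlation lies mainly in solvent, a tightly masked curve still looks normal, even after noise substitution.

Use unfiltered half-maps and read the curves to Nyquist. A healthy unmasked curve decays and stays near zero. A raised tail or late peak that the conventional control lacks suggests overfitted noise, and its onset marks where detail becomes untrustworthy.

When that sign appears, give the maps different jobs. Use the flexible map only for lid subunits resolved well short of the onset, filtered to their local resolution or slightly coarser. Fit the known structures with distance restraints and ignore apparent side chains. Then refine the whole model against the conventional map under reference restraints, and validate it there.

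Without that sign, an improved flexible map may be used throughout, to its local resolution. The artifact remains poorly characterized, however, and its absence does not guarantee an unbiased map.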